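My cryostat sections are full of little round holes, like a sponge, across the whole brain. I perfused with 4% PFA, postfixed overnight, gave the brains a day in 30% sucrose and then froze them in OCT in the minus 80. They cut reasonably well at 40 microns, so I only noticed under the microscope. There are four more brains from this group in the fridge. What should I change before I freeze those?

Freeze them much faster, and make sure they have sunk in sucrose first. Spongy holes throughout are almost certainly ice crystal damage. A block freezes slowly in minus 80 air, and one day of sucrose is marginal for a whole brain.

Leave the four in fresh 30% sucrose in PBS at 4°C until they sink, usually two to three days for mouse, then allow another day. If they're still in PFA or PBS, start with a night in 15%.

Blot each brain, cover it with minimal OCT, and lower the mould into isopentane cooled with dry ice to about minus 45°C. Remove it once fully white, usually within a minute or two, and store it sealed at minus 80. Powdered dry ice also works, whereas direct liquid nitrogen tends to crack brains. Give the block at least 30 minutes in the cryostat at minus 20 before cutting.

Try one brain and inspect a few sections before committing the others. If holes persist, cut the next unfrozen on a vibratome, since holes there would point back to the perfusion or fixation.

The damaged brains can't be repaired, although they may still do for checking placements. Be wary of pooling them with the new ones for counts or intensity measurements.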